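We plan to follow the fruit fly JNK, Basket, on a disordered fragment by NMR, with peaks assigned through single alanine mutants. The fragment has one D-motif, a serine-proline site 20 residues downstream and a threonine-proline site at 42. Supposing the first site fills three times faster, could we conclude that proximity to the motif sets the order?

Misassigned peaks would be the common objection, but your alanine mutants address that.

The difficulty is that two properties change together between the things you compare. Either could then produce the difference, and the more intuitive one tends to get the credit. Your nearer site is also your serine, so you could attribute to distance an advantage that belongs to sequence.

For JNK1, order at about 13 to 43 residues downstream comes mainly from flanks and acceptor, with serine outrunning threonine. Position matters mostly through the suppression of upstream sites. Other labs' results are mixed, and for Basket this is only a suspicion, so check it with three separate constructs. Swap the two segments with their flanks, move the D-motif closer while keeping it N-terminal to both, and exchange only the acceptors. Fit both rates in each. Claim proximity only if speed stays with the near position and responds to moving the motif.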